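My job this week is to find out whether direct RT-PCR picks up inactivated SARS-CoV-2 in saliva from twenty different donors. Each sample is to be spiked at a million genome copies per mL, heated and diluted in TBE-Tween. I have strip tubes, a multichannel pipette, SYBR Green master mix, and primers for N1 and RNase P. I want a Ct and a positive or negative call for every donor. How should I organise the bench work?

With a multichannel I would normally pipette up and down before drawing from each strip. I need to drop that habit here. Resuspending the sediment in these spiked samples makes Ct later. Some donors' saliva barely responds, while others go from detected to undetected, so one well-behaved sample would tell me little.

First I will put 50 µL of each spiked saliva at 95 °C for 30 minutes. Next I add 50 µL of 2× TBE-Tween and mix thoroughly, which is the last mixing my main samples get.

Since this effect varies from lab to lab, I will divide each preparation between two strips at that point. Both go in a rack at room temperature, with a timer set for at least five minutes. From the first strip I take 5 µL near the surface and add it to 15 µL of master mix. Keeping those tips clear of the sediment is the part that counts most, and if I stir any up, that strip waits again. The second strip gets mixed right before I draw the same volume. Both versions go on one plate in replicate, so I may need to spread the donors over several plates.

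Then I read the results in pairs. If the mixed version repeatedly comes up late or not at all, even for just a handful of donors, the problem exists in our assay.

What if a settled sample is negative? I should expect that in something like a tenth of spiked salivas, and the cause is unknown. RNase P still amplifies in such samples, so it can't assure me that virus would have been seen. I will count those as misses.

The donor calls will come from the settled strips, with the mixed results listed alongside.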